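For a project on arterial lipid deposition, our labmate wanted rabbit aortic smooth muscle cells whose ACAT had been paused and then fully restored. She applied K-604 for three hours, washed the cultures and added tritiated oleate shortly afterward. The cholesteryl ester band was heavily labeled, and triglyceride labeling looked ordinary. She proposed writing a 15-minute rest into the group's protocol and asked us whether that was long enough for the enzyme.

Review: Accepting this result could mean calling cells restored while much of their ACAT is still inhibited. A paused enzyme soon becomes surrounded by unspent cholesterol, which can drive labeling beyond vehicle levels once the drug begins to leave. Normal triglyceride labeling does not exclude this.

She should choose the rest period using a cholesterol-saturated lysate assay. Treated and vehicle cultures should be collected before washing and across two hours afterward, in buffer with 2.5% CHAPS and 1 M KCl. Each 10 µL sample goes into 100 µL mixed micelles of 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. It sits on ice for five minutes, then reacts with radiolabeled oleoyl-CoA for ten at 37°C. The right wait is the time at which cholesteryl ester production per milligram of protein rejoins the corresponding control.

Residual K-604 inhibition remains visible even in diluted detergent extracts. Rabbit primary cells may differ from established lines, however, so she should verify dose dependence in unwashed cultures. A parallel intact-cell pulse would expose any stored substrate.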